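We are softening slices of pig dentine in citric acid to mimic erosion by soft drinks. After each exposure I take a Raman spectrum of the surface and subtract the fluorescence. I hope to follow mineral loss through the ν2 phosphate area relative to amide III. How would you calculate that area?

Dentine is collagen-rich like bone, so expect an organic shoulder at 380–410 cm⁻¹. Integrating it makes exposed collagen look like surviving mineral, while anchoring a baseline there removes genuine phosphate. Place any baseline near 375 and 500 cm⁻¹, and fit that interval with five non-negative Gaussians. Hold one near 392 cm⁻¹ for matrix, and start four of restricted width at 420, 430, 450 and 460 cm⁻¹. Report the summed area of those four only. This approach comes from bone, so verify the shoulder on a slice fully demineralised with EDTA.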